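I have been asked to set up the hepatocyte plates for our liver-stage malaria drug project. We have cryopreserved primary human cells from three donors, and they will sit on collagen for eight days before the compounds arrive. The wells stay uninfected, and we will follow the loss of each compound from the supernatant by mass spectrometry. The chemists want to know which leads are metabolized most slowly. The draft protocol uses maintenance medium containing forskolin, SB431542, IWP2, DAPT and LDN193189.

Does anything about this job argue against that medium? I would hesitate if I had to grow P. falciparum schizonts in these cells. The five compounds together support schizont number and size poorly, although three of them help separately, so for that purpose I would pick additives one by one using parasite measurements.

But no parasite goes into these wells. I am measuring drug metabolism, which is a function of the differentiated hepatocyte, and preserving differentiation is what the cocktail is for. I will use the protocol as drafted.

On day eight I will confirm enzyme activity in each donor with our usual probe substrates, add the leads, and sample over time. Cell-free wells will reveal any loss from chemical instability or binding to plastic, and a viability check will tell me whether a lead only looks stable because it harms the cells. Then I will plot the natural logarithm of the fraction remaining against time, take the negative slope as k, and rank the leads within each donor by half-life, which is 0.693/k.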